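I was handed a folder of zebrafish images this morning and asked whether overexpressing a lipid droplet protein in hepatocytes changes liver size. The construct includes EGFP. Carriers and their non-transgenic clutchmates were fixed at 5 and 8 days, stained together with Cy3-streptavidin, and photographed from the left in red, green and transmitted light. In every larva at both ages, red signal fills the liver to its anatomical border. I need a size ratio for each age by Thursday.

My first question is whether the outline means the same thing in both genotypes. Streptavidin reports endogenous biotin, and a transgene that disturbs hepatocytes can abolish staining in carriers alone. UHRF1 overexpression does this between days 5 and 7. With such a line, I would confirm that EGFP and Cy3 areas agree while both are visible, then trace carriers in green and clutchmates in red.

Here, though, the stain reaches the edge of the organ in both groups on both days. No liver tissue is missing from the red channel, so I will use Cy3 for everyone. Switching labels would add an assumption and correct nothing.

I will mask the filenames, hide the green channel and trace each left lobe, excluding gut and yolk. For each age, I will subtract the clutchmates' mean natural log area from the carriers' mean, then exponentiate that difference and its confidence limits. Thursday's figure will show those two ratios, described as projected left-lobe area measured by Cy3-streptavidin.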